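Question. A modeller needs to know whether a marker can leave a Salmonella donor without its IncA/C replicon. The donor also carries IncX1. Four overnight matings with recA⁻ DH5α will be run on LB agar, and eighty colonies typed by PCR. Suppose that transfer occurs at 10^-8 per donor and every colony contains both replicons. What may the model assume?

Model answer. All eighty observations concern a seldom-occurring event seen in one genetic setting. At such frequencies, selection may retrieve structural accidents, and the setting can affect which are retrieved. Replication improves precision within that setting but says nothing about others.

The result thus shows that the replicons usually accompany the marker in DH5α, perhaps fused. Assuming that they always do could erase a route such as transposition onto IncX1. Treating 10^-8 as a fixed rate could also greatly underestimate onward transfer.

Neither assumption is yet justified, because recipients can determine the products recovered, and a shared recA defect doesn't make them equivalent. Since support from other laboratories is mixed and no mechanism is known, this needs a direct check. Divide the eighty colonies among DH5α, HB101 and a counterselectable non-K-12 strain, mated in parallel with the same cultures. Compare plasmid structures with the donor's, report each recipient separately, and add another if they disagree.

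Next, transform each product into a common plasmid-free host and re-mate into both a common recipient and the original. If frequency leaps, model rearrangement and subsequent conjugation as separate steps.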